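Can a mutation chosen to prevent phosphorylation do more than that? Replacing one serine of the enzyme phospholipase D1 with alanine reportedly abolishes even its resting activity, for unknown reasons. Its failure to respond to stimulation then exaggerates the need for phosphate. Glutamine also blocks the modification, but leaves the resting enzyme working.

The general point is that a replacement withdraws everything the original residue supplied, while the experimenter tends to count only one loss.

**Exercise**

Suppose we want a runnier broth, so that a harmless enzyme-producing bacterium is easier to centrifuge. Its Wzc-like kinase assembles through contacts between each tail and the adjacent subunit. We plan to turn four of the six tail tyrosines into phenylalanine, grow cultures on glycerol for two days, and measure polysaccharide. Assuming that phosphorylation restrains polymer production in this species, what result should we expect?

**Solution**

Again a modification site is being replaced, and any other service it performs may vanish too. The tyrosines correspond to the serine, and phenylalanine to alanine, although no common mechanism is implied. Here there is a likely second service: a tyrosine hydroxyl probably fastens neighbouring subunits together.

The tempting prediction is more polymer, because a restraint has gone. But phosphate and phenylalanine can both undo the fastening, so output may well fall, as it does in the one organism where this reversal is known. The runnier broth would then be wrongly explained by a lack of phosphorylation.

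The tail mutant can imitate the phosphorylated kinase, and no counterpart of glutamine is established here. Test the assumption with an unaltered tail. Make a Walker A lysine-to-alanine kinase, a phosphatase deletion, and their combination. If phosphorylation restrains production, the first should give more polymer than the parent, the second less, and the third should match the first. For easier centrifugation, the phosphatase deletion would then be your candidate.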